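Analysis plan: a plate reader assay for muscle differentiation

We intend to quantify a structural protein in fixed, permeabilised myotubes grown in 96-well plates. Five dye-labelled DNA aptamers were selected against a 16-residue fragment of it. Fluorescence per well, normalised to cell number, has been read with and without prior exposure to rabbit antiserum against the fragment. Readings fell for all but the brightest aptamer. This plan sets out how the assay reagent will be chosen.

The brightest aptamer stays under consideration. Antibodies can crowd onto one half of a fragment this long, so an unchanged reading cannot distinguish binding to the other half from binding to another protein.

The key measurement is simultaneous binding. Washed protein A beads carrying our antiserum will spend an hour with or without 3 µM fragment, then an hour with 1 µM aptamer, with three washes after each incubation. DNA eluted in 0.15 M NaOH and neutralised with equimolar HCl will be counted by replicate real-time PCR against standards. A high ratio of copies with fragment to copies without supports two sites, provided a blocked aptamer stays near background.

Specificity in the wells needs its own check. We will stain with 250 nM aptamer, pre-incubated and applied with 12.5 µM recombinant protein. Fluorescence must decline while an unrelated aptamer's does not. A lysate pull-down must also yield the protein on an antibody blot.

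Agreement qualifies the reagent, although it cannot exclude extra targets. Failure with functioning controls makes off-target signal the likelier explanation.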